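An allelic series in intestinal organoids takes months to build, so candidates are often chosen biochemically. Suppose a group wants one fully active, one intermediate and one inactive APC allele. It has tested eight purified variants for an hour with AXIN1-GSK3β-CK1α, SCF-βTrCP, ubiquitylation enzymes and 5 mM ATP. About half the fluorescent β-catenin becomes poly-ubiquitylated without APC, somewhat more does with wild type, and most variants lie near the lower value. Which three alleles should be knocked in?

These gels cannot support the choice. AXIN1 and its kinases already drive half the substrate to product, capping stimulation at twofold, so intermediate alleles can look inactive. Repeat with GSK3 partially inhibited in every tube, starting near 5 µM CHIR-99021 and 30 minutes. The no-APC reaction suffers most, and wild-type stimulation can widen to about sixfold. Evidence for that dose is thin, so titrate first. From three independent measurements of the poly-ubiquitylated fraction f, calculate [f(variant) − f(no APC)]/[f(wild type) − f(no APC)]. Choose alleles near one, one-half and zero, remembering that cells may reveal further defects.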